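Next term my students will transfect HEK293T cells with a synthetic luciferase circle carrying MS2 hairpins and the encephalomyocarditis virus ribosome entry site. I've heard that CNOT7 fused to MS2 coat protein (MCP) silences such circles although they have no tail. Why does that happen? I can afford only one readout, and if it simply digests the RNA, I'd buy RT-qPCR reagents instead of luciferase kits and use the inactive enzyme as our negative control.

The cause is only partly known. Repression needs no linear precursor made in the cell, and some of it is independent of CNOT7's catalysis, since the inactive D40A mutant still represses. Recruitment of other decay or translational repression machinery is possible, as is attack on nicked or leftover linear RNA, but neither has been shown. What you can expect is a fall of over 90% in luciferase output, so plan the class around that measurement. Buy the luciferase kits, use CNOT7-MCP as the repressor, and make Flag-MCP your negative control.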